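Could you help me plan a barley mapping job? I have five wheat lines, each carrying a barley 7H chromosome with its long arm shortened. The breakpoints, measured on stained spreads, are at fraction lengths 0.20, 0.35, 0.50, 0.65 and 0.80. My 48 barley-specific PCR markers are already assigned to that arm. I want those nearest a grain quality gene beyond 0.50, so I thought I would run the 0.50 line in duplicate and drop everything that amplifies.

Run all five lines before dropping anything. The spreads measured one chromosome, but PCR finds its target anywhere in the genome. If a distal fragment survives elsewhere, its markers will look proximal in both duplicates. Wheat line 1AL6, nominally broken at 0.56, shows the risk: it retains some markers missing from 1AL3, broken at 0.61. That evidence is limited and the mechanism unconfirmed, so your lines need their own test.

1. Add several known distal markers spread along the arm, since a single control could miss a retained piece.
2. Arrange the scores by breakpoint and check that losses are nested. Anything absent from the 0.65 line must also be absent from the 0.50, 0.35 and 0.20 lines.
3. If one line reproducibly breaks this order for several markers, stop using it as a boundary and check its records for other aberrations.
4. Using the consistent lines, place each marker between the longest arm lacking it and the shortest arm carrying it.
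5. Look for broad agreement with the barley linkage map.

If all five lines nest, your original scoring rule is fine.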